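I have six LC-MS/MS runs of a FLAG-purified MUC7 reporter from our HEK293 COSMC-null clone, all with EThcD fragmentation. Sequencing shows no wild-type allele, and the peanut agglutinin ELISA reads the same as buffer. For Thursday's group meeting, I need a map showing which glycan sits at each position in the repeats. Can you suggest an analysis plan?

Most people would begin with HexNAc alone, which would overlook any surviving core 1. Removing the chaperone COSMC can leave low levels that are detectable by MS even with your ELISA result. Instead, enter both +203.0794 Da (Tn) and +365.1322 Da (Hex1HexNAc1) as variable Ser/Thr modifications, permitting mixtures and full occupancy. Experience varies between groups, so confirm hits yourself through the m/z 366.140 ion and EThcD localization. Should you need a reporter entirely without core 1, disrupt the synthase gene C1GALT1 and analyze that product too.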